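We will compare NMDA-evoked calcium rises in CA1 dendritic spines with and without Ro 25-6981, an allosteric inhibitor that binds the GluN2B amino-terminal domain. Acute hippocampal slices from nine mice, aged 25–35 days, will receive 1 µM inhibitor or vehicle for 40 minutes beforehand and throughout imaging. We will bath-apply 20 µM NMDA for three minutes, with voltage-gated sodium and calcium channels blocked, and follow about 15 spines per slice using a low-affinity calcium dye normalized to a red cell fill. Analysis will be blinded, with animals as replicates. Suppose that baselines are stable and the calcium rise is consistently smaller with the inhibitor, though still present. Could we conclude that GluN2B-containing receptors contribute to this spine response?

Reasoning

A smaller calcium rise implicates GluN2B only if the inhibitor is selective under these conditions. At 1 µM, Ro 25-6981 strongly prefers GluN2B-containing receptors and has little effect on those containing only GluN1 and GluN2A. Its action develops slowly and depends on receptor activation, with weaker inhibition at low agonist concentrations. The 40-minute preincubation helps with equilibration, and any remaining shortfall would shrink the difference rather than create one. A residual response is expected from GluN2A receptors and partly inhibited receptors containing both subunits.

Bath NMDA also depolarizes neurons throughout the slice, so the signal might in principle reflect firing or calcium entry through voltage-gated channels. Blocking sodium and calcium channels largely removes those routes. Release from internal stores could still amplify the rise, and over three minutes calcium could enter through extrasynaptic receptors or diffuse from the dendritic shaft. Those possibilities would matter for a claim about receptor location or the exact share of influx, but each is compatible with GluN2B-containing receptors contributing to the response measured in spines.

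An optical artifact is another possibility, since prolonged NMDA exposure can change spine volume. Dividing by the red fill largely cancels changes in volume and focus, while the low-affinity dye limits saturation. Any saturation that remained would compress the larger vehicle response and understate inhibition. Stable baselines also argue against drift or deteriorating slices as the source of a consistent difference.

Spines in one slice share their treatment and condition, so counting them independently would exaggerate certainty. Here the nine animals are the replicates, with the spines serving to improve each animal's estimate, and blinding guards against biased measurement. A reduction that recurs across animals is unlikely to come from a few unusual slices.

Yes, the stated result would support, with high confidence, the conclusion that GluN2B-containing receptors contribute to the NMDA-evoked calcium rise in these spines.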